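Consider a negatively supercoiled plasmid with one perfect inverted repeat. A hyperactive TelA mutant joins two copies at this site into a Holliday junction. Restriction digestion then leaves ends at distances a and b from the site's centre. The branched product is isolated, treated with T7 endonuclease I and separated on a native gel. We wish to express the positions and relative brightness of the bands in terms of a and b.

Most people would start by cutting two opposing strands on paper. The junction has arms a, a, b and b, so this gives either two molecules of a + b, or one each of 2a and 2b. The mean length is a + b.

Now cut all four strands. The same DNA becomes four pieces, two of length a and two of length b, with mean length (a + b)/2. Staining follows mass, so their bands have an intensity ratio near a:b. Every pairing orientation gives this same result, which erases orientation information.

Geometry cannot say which outcome prevails. In practice, these junctions mostly follow the second pattern, even in mild digests. Therefore, mark a and b as dominant and the two-arm sizes as secondary. Central asymmetry does not reliably reverse this.

Because telomere resolution or direct cutting of the site would also give a and b, check that untreated junction and nuclease-treated linear substrate both lack them.

Four-strand cleavage is an inference from qualitative gels in one system. Overdigestion remains possible, and you can probe it with less enzyme and a time course.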